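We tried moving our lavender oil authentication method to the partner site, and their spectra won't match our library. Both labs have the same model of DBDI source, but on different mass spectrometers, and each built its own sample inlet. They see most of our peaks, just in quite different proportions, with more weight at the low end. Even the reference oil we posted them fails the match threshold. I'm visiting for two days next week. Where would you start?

I'd start with the mass spectrometer's ion transfer settings. The same peaks with more weight at the low end most likely means that their instrument fragments the ions harder or transmits low masses better. Lavender is particularly sensitive to this, since linalool and linalyl acetate readily give m/z 137, which breaks down further to 81 and 95. Next I'd suspect the inlet, where hot surfaces decompose linalyl acetate and cold spots lose the heavier components. Third comes the gas composition and humidity, along with sample loading. Move humidity to the top if their inlet is sealed on dry cylinder gas and yours admits room air. Very dry gas can make protonation in an active-capillary source energetic enough to fragment small ketones, and terpenes may behave similarly, though that needs checking.

Before travelling, record the reference oil, linalool, linalyl acetate and caryophyllene at home, at two or three dilutions. Take those samples, the raw files and, if possible, your own inlet. Ask for their raw data now, and check that scan range, background subtraction and normalisation agree. Compare blanks from about m/z 10 too, if the instruments allow. Water clusters at 37 and 55 indicate humid chemistry, while 29 with 30 and 32 indicates dry.

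On the first morning, match the source voltage, frequency, gas and flow. If only their blank looks dry, bubble about three quarters of their carrier through pure water, wait ten minutes and rerun the oil. Then run linalyl acetate while stepping down the cone voltage or its equivalent. If 81 falls relative to 137 and the heavier ions recover, you have found fragmentation. If that does little, vary the ion optics RF or low mass tuning, and then the capillary temperature. Aim to match ion ratios, because nominal settings don't transfer between instruments.

In the afternoon, swap inlets, which is the cleanest way to separate inlet effects from the spectrometer. If yours restores the pattern, copy its temperature, materials, flow and humidity. If you can't bring it, vary their inlet temperature in 20 °C steps. Improvement on cooling suggests decomposition, while improvement on heating suggests condensation. Also try a tenfold dilution, since overloading changes the proportions.

Keep day two for freezing the settings and running authentic and adulterated oils blind. If a reproducible difference remains, derive an intensity correction from several shared oils and test it on others, or build a local library. I wouldn't loosen the threshold, as that lets adulterated oils through. Leave them a daily reference check with ion ratio limits.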